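What a reagent can't reach, it can't report. That seems to connect today's reading. A quick acid treatment prepares several bacteria well for protein analysis, but reveals far fewer peptides in *Staphylococcus aureus* than mechanical breakage does. Its wall possibly resists opening, though that's unproven.

The tadpole case is firmer. A rod of tissue in the tail takes up RNA probes just after cutting, then poorly after healing, so steady expression can look like a passing burst. Identical handling doesn't guarantee a fair comparison in either case.

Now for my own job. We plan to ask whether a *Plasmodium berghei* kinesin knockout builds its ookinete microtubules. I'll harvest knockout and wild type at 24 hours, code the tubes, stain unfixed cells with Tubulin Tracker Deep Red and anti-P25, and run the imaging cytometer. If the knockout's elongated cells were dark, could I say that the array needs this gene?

I'd be arguing from absence, with an unopened boundary between probe and target. The tighter such a boundary is, the emptier the specimen seems. My ookinete stands where the walled bacterium or healed tail stood, and the dye's success in 4-hour zygotes is no more reassuring than a freshly cut tail. I could invent a defect, or miss a real one if wild type were dark too.

And it might be: intact 24-hour ookinetes can fail to take up this dye despite having normal arrays. Accounts from other labs are inconsistent, so I'll run each genotype with and without permeabilization. Breaking cells would destroy the shapes that I gate on, so I'll use 250 µg/mL lysophosphatidylcholine for just 2 minutes, wash, and stain at 1:2000 for 45 minutes. That opens only some cells to the dye. I'll record how many, compare patterns among those labelled, and claim a defect only if fixed-cell staining or electron microscopy agrees.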